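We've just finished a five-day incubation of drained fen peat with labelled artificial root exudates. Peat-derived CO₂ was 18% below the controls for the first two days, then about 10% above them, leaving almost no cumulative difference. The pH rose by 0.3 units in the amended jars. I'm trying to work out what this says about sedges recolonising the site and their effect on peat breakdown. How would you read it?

I'd read this as little net effect on peat carbon loss over five days, which leaves the effect of sedges open. A dip followed by a rise is a familiar response: microbes use the easy substrate first, then the larger or more active community attacks more peat. If rates were still 10% higher on day five, the near-zero balance partly reflects when you stopped.

The pH rise is the main thing to check. Consuming organic acid salts commonly raises pH, which keeps more CO₂ dissolved as bicarbonate and could mimic early suppression. This matters above about pH 6 and very little below 5.5. Higher pH can also release organic matter and speed decomposition, contributing to the later rise. To separate these, acidify spare jars at days two and five and measure the amount and ¹³C of the released CO₂, including unamended peat to account for any carbonate. Also run an unfed control adjusted upwards by 0.3 units. If it reproduces your pattern, pH is a sufficient explanation.

Even a real dip needn't mean breakdown slowed, since microbes can respire exudate while still breaking down organic matter for nitrogen. That may not apply in nitrogen-rich fen peat, but you can check by measuring gross nitrogen mineralisation with a one-day ¹⁵N pool dilution assay in fed and control jars. If carbon loss is your only concern, you can skip this.

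For the next run, I'd use five or six independent peat samples at field moisture for four to six weeks, adding small doses every day or two, since roots supply carbon continuously. Match the solution's pH to the peat, and include a sugar-only treatment, which should shift pH less. Recalculate your existing results across the plausible range of substrate enrichment too, because small errors can create apparent priming while exudate dominates respiration.

Living sedges also release oxygen into wet peat, take up nitrogen, add litter and provide a route for methane. At a drained site, the water table will probably matter more than exudation, and if sedges are returning because it is getting wetter, peat loss may well be slowing anyway. The direct test is to compare planted and unplanted intact cores at two water levels, using ¹³CO₂ labelling to separate plant from peat carbon and measuring methane alongside CO₂.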